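# Avoiding posterior infarcts in mouse filament occlusion

In mice undergoing transient filament occlusion of the middle cerebral artery, closing the common carotid, even temporarily, can also infarct the posterior cerebral artery (PCA) territory. Affected animals have roughly double the lesion volume and worse deficits, which can distort treatment comparisons. Results differ between labs, so check your own animals.

Closing a feeding artery endangers tissue with poor collaterals. Here, the carotid supplies the PCA territory past a short filament, and closure interrupts that supply. Susceptible mice may lack the PCA's connection to the basilar artery, though filament depth or clot could instead determine which are affected.

## Procedure

This method avoids posterior infarcts while keeping ischemia deep. It requires training and takes about 10–15 minutes longer than common carotid insertion.

1. Expose the pterygopalatine artery. One workable approach is to retract the hyoid rostrally and divide the occipital artery.
2. Tie the pterygopalatine artery temporarily. With both it and the carotid open, collateral flow weakens ischemia.
3. Insert a filament with a 1.5 mm coating through the external carotid. A 4 mm coating can cause posterior infarcts despite an open carotid, probably by blocking the PCA's origin. A 0.23 mm tip is workable for 20–26 g mice.
4. Keep the common carotid open throughout occlusion, and confirm by laser Doppler that cortical flow falls by more than 80%.
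5. After 60 minutes, withdraw the filament and release the tie.

## Where it applies

This holds for young male Charles River C57BL/6 mice assessed 24 hours after a 60-minute occlusion. The same risk and benefit shouldn't be assumed with other strains, suppliers or occlusion times. In any filament model, score posterior infarcts separately by default, since this costs little.

To check, have a blinded reader score sections or MRI from about 20 of your mice for hippocampal and thalamic infarcts, accounting for early deaths and exclusions. Finding none does not exclude a low rate.

## Choosing a method

Carotid closure remains a valid way to produce deep cortical ischemia when posterior damage does not matter to your question. If your protocol produces no posterior infarcts, keep it and continue monitoring.

If they occur and matter, pilot this method against yours with randomized allocation. Switch if they become rarer and flow still falls by more than 80%. If they persist, examine filament depth, carotid patency and the basilar connection.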